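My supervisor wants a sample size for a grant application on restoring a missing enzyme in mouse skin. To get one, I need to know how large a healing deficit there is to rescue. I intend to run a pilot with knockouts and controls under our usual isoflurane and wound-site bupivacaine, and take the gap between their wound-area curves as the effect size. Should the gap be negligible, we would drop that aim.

Everything in my calculation depends on that gap. Required numbers scale with the inverse square of the effect, so halving the gap would roughly quadruple the mice I request.

That makes the local injection my first concern. Bupivacaine slows the first five days or so of mouse wound closure, and in transglutaminase 2 knockouts on a 129 background it can conceal a deficit of about a fifth of the starting area. I should allow that it could do so in our line too. Equal dosing will not protect me if the genotypes respond unequally.

I will therefore use sterile 0.9% saline under isoflurane, with the same vet-approved pain relief throughout. Matched groups will be wounded together, photographed daily and scored blind as fractions of day 0.

Since the drug's effect is not consistent across labs, I will include wild types randomised to bupivacaine or saline. I expect the drug arm to lag, which would help explain the protocol change to reviewers. For the power calculation, I will use the difference and standard deviation in day 0–5 area under the curve from the saline-injected knockouts and controls.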